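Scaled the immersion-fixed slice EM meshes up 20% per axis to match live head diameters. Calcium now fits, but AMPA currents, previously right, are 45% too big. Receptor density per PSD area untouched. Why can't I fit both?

Scaling the meshes also enlarged the PSDs. A factor of 1.2 per axis gives 1.44 times the area, so at fixed density you have 44% more AMPA receptors, almost exactly your excess. Calcium probably improved because head volume rose by 73%.

You should be able to fit both by setting head size and receptor number separately. In immersion-fixed, dehydrated slices, heads can shrink while PSDs keep their size, probably because they are dense protein scaffolds. This may not hold for every preparation, so check both sizes against matched high-pressure-frozen slices if you can.

- I'd keep the enlarged heads and restore each PSD to its original area, preserving both receptor number and distance from the release site.
- For a quick test, divide AMPA density by 1.44. Currents should return close to their old values, perhaps slightly lower because the receptors are more spread out.
- If a mismatch remains, check the cleft, which may also have widened by 20%, and restore its original width.

Recheck calcium afterwards, because any NMDA receptors, calcium channels and pumps set by density also rose 44%, while buffers set by concentration rose 73% in number. Your present fit may partly depend on that extra influx. Restore the necks and check them separately as well, since fixation may even widen them, and uniform scaling lowers their resistance by about 17%.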